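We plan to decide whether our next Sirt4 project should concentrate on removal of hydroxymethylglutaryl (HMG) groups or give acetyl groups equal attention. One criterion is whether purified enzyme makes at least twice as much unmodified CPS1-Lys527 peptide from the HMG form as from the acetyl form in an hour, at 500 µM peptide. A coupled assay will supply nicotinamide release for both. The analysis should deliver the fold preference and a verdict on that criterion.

**Basis of the comparison**

The preference will be calculated from directly measured product. With Sirt4 and HMG-CPS1, nicotinamide release is two to three times the deacylation seen by mass spectrometry, while the readouts match for acetyl-CPS1. At this concentration HMG gives about three times the nicotinamide signal of acetyl, which corresponds to only about 1 to 1.5 times the product by mass spectrometry. The choice of readout could therefore reverse our verdict.

**Procedure**

1. Incubate each peptide at 500 µM with 5 µM Sirt4 and 2 mM NAD⁺ for 60 minutes at room temperature, using identical conditions for the coupled assay and LC-MS.
2. Stop LC-MS aliquots at 0 and 60 minutes with an equal volume of 0.5% trifluoroacetic acid.
3. Quantify both substrates and the unmodified product against standards, allowing for the twofold dilution. NAD⁺ hydrolysis without deacylation is the likely source of the gap, but unequal ionization of the HMG peptide and its product remains possible, so raw peak ratios will not do.
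4. Confirm that substrate loss matches product formation, and resolve any imbalance before continuing.
5. Subtract the no-peptide blank from the nicotinamide values. This removes background but leaves the HMG-dependent gap.
6. Verify that the acetyl readouts agree. This tests for a general offset between assays and does not replace step 3.
7. Calculate preference = product from HMG peptide / product from acetyl peptide.
8. If later work needs the plate assay, calculate f = deacylated peptide / blank-corrected nicotinamide across the intended times and concentrations. Only if our own f is stable will we try product = f × blank-corrected nicotinamide.

**Decision**

The verdict will apply to yield at 500 µM. HMG's roughly hundredfold advantage in apparent catalytic efficiency comes from its lower KM and is a separate consideration. We will count the criterion as met if the calibrated product ratio is at least 2.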